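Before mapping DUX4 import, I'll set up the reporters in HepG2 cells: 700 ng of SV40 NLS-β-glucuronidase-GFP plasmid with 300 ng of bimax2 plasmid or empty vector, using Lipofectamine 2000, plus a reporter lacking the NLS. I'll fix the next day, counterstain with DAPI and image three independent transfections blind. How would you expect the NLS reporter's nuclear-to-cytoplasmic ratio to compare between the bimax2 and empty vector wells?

I'll start with what the reporter needs in order to get in. The β-glucuronidase-GFP fusion is roughly 100 kDa per chain and forms tetramers, so it cannot appreciably diffuse through nuclear pores. Its SV40 signal depends on importin α/β, and bimax2 binds importin α very tightly at the site that signal uses.

Both sets of wells get the same reporter dose and total DNA, but only one makes an extra importin-binding product. Could any additional cargo displace the reporter in the same way? An ordinary cargo is released in the nucleus and its importin recycled, so it would have to saturate a high-capacity pathway to cause much redistribution. Bimax2 binds orders of magnitude more tightly and is poorly released, taking importin α out of circulation. Ordinary competition should be small by comparison, and occupation of importin α is the intended effect anyway. Any reduction in reporter expression should largely cancel in a within-cell ratio, provided I subtract background.

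I also wonder whether the green cells really experience the inhibitor in time. Plasmids mixed before complex formation mostly enter the same cells, and the two products accumulate together. Some reporter may be imported before bimax2 builds up and then remain nuclear, and a minority of cells will receive little inhibitor. Most reporter would have to escape in these ways to hide the effect, which is unlikely with overnight expression of such a potent peptide. I expect some spread between cells and perhaps incomplete exclusion.

So I expect the ratio to be markedly lower with bimax2. With empty vector, the NLS reporter should be strongly nuclear, with a ratio of roughly several or more. With bimax2, it should be largely cytoplasmic in most cells, with a ratio around or below one, approaching the reporter lacking the NLS. That control should stay cytoplasmic in either condition.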